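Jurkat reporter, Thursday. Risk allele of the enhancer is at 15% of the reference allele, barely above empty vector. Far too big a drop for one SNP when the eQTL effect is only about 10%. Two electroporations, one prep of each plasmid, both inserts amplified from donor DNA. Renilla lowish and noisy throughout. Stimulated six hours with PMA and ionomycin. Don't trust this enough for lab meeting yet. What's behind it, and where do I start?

My best bet is a bad risk-allele prep, since both electroporations used the same DNA. Next is a PCR error or extra donor variant in the insert. Low Renilla also makes the ratios unreliable.

I'll start by comparing raw firefly and Renilla counts, checking concentration and supercoiling on a gel, and sending both plasmids for whole-plasmid sequencing. If they differ beyond the SNP, I'll remake the risk allele by mutagenesis of the reference.

Otherwise, I'll test three fresh endotoxin-free preps per allele in log-phase cells, with and without stimulation, using a Renilla master mix and optimising delivery with GFP if counts stay low. If the drop survives, I'll revert the SNP to check for rescue, since reporters can exaggerate an eQTL effect.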